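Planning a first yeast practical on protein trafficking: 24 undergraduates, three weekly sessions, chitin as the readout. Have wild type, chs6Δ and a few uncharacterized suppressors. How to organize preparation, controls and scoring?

I'd use twelve pairs, each testing wild type, chs6Δ and two coded suppressors by calcofluor spot test and staining. Wild type is sensitive with bright bud scars, while chs6Δ traps Chs3 internally and is resistant and dim. Suppressors that restore export should regain both sensitivity and staining. Add chs3Δ as a baseline if you can borrow it.

Pilot everything two or three weeks ahead on YPD with 0, 25, 50 and 100 µg/mL. Weak suppressors can look resistant on YPD at 50, while 100 can inhibit strains with no extra chitin, so also try 0 and 50 on synthetic complete medium, which may reveal them better. Buffer it with 70 mM potassium phosphate, pH 7.0, added after autoclaving, or the dye precipitates. Choose the medium and two doses that separate the strains and agree with staining. Three plates per pair makes 36, so pour 45 a few days before class and store them dark.

In week one, students make predictions and spot 3 µL of tenfold dilutions from cultures you have adjusted to OD600 0.5. Photograph and refrigerate the plates after two or three days at 30°C. In week two, they score plates and stain fresh cells with 10 µg/mL calcofluor for five minutes, wash, and image with a DAPI filter at fixed exposure. In week three, they pool results, decode the strains and design a follow-up.

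Have them record the last dilution that grows relative to the dye-free plate, and the fraction of 50 budded cells with bright necks. Sensitivity without restored staining suggests a general wall defect, which makes a good discussion. Keep your pilot images in case plates fail or microscope time runs short.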